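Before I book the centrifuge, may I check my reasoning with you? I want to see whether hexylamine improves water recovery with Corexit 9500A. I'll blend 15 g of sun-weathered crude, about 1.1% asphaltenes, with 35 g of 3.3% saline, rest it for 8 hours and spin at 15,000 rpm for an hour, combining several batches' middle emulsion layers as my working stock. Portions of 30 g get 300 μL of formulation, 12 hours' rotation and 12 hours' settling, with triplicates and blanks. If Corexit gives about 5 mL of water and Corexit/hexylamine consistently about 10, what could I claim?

The first thing I would consider is whether the portions start with the same amount of water. Your blend is 70% saline by mass, but centrifugation will change that, and the middle layers may differ between batches. To explain your result, though, the hexylamine portions would consistently need about 5 g more releasable water per 30 g. That is unlikely if you mix the pooled stock well and alternate treatments as you dispense it. An emulsion that has survived that spin should also shed little water unaided, which your blanks will show.

Next, the bottom layer might contain more than water, since Corexit can disperse oil into brine. The formulation itself adds only 0.3 mL, and dispersed oil would have to make up about half of a 10 mL layer to erase the difference. That would look like an opaque brown emulsion, so a distinct, watery layer settles the point. Slight haze would not matter.

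Finally, if 300 μL is the total dose, adding hexylamine means using less Corexit. At roughly 1% of the sample, a dispersant can stabilize droplets as well as displace the asphaltene film, so a lower dose might help by itself. A small substitution is unlikely to double recovery, but with something like a 1:1 blend I would include the same reduced Corexit dose without amine. This affects the explanation for the improvement, while the comparison between formulations remains valid.

You could claim that Corexit/hexylamine releases about twice as much water as Corexit alone from this centrifugation-resistant, weathered crude emulsion, at this dose and with this mixing and settling schedule. Report the blank volumes alongside, and measure the stock's water content if you want percentage recovery. Claiming synergy would also need a hexylamine-only arm, and the volumes alone would not establish a mechanism. I would book the centrifuge.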